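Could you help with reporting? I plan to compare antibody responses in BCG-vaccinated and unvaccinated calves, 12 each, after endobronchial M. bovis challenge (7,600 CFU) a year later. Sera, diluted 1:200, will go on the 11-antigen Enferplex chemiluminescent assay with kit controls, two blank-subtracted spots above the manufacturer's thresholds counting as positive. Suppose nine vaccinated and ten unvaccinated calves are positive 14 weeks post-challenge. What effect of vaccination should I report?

The obvious reading is that vaccination made little difference: 75% of vaccinated and 83% of unvaccinated calves were positive, and Fisher's exact test gives p = 1.

But does being positive capture the response you want to compare? A calf that just clears two thresholds scores the same as one with strong signals on all eleven antigens. That would matter little if responders were all alike, but antibody to M. bovis varies widely and tends to rise with bacterial burden and pathology. BCG often reduces both without preventing infection, so vaccinated calves could make much less antibody and still mostly test positive.

Keep the blank-subtracted signals, and compare their magnitude and the number of antigens recognised per calf, using a prespecified summary or correcting for multiple comparisons.

The counts therefore support only a statement about seropositivity, which was 8 percentage points lower with vaccination, with a 95% interval of roughly 40 lower to 25 higher. The effect on the strength of the antibody response has to come from the signals themselves.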